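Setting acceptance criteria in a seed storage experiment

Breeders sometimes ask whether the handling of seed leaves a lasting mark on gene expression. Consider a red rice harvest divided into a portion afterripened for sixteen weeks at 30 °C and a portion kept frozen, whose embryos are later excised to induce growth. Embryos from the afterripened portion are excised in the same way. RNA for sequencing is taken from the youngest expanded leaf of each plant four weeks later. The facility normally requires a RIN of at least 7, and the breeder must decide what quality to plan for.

The normal requirement is appropriate for both groups. Storage history matters to the forecast when RNA comes from the seeds themselves, imbibed but not yet visibly germinated. In that material, several months of warm, dry afterripening can reduce RIN by roughly two units despite full germination, and a standard threshold may eliminate a whole treatment.

Here the sampled tissue is a new leaf on a month-old plant. Its RNA, including the ribosomal RNA on which RIN mainly depends, was made long after storage ended. There is consequently no reason to subtract anything from the forecast or to negotiate a lower threshold.

Expect both groups to give the quality that the laboratory usually obtains from rice leaves. Harvest at a matched developmental stage and time of day, freeze the tissue immediately, and distribute the two groups evenly among extraction batches. Inspect the traces, apply the usual cutoff, and use the standard library preparation for every sample. An occasional low score should be handled as a probable collection or extraction fault, and that sample should be prepared again from reserve tissue.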